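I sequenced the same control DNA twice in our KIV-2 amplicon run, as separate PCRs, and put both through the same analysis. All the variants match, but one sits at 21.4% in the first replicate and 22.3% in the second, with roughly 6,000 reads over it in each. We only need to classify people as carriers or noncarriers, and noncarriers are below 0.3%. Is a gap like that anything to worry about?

No, that's good agreement. With 6,000 reads at about 22%, sampling alone gives the difference between two replicates a standard deviation of roughly 0.75 percentage points. A gap of 0.9 or more would turn up about one time in four, even before allowing for variation between PCRs.

Both values are more than 70 times your 0.3% noncarrier ceiling, so the control is clearly a carrier either way. Go ahead with classifying your samples, and keep this control in future runs as a check on drift.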